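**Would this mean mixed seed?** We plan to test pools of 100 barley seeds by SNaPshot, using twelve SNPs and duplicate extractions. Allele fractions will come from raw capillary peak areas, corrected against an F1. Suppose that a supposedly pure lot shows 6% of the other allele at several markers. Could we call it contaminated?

**Best answer:** Your conclusion depends on an absent allele reading as zero. Wherever an empty channel collects a little signal, proportions are drawn inward, and pure samples look mixed. An F1 only fixes the middle of the scale, so you could reject good seed.

On iPLEX this happens, probably through baseline noise, and subtracting each area's uncertainty can tighten homozygotes while hardly shifting heterozygotes. For capillary traces it's only a suspicion, so run verified single plants of all three genotypes. If you can obtain area uncertainties, subtract them from both peaks, zero any negatives, and compare the clusters before and after. Keep the subtraction if the homozygotes tighten. Either way, assign frequencies of 0, 0.5 and 1 to each marker's three genotype means, interpolate your pools between them, and see whether the 6% survives.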